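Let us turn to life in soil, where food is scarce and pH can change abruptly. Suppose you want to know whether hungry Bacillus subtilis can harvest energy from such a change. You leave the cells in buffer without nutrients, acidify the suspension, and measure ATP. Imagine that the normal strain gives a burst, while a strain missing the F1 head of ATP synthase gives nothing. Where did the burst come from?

Answering "all from the synthase" could credit it with ATP made elsewhere. Starved cells missing F1 may have lost substrate-level phosphorylation as well, whereas metabolically sound cells missing the FO channel can still produce a burst. Species may differ, so test both deletions beside the normal strain. Divide each starved suspension three ways, for acid, mock and 5 mM glucose. Only a mutant that makes ATP normally from glucose earns the role of blank. Subtract its mock-corrected acid response, treat the answer as provisional, and admit that any leftover burst is unexplained.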